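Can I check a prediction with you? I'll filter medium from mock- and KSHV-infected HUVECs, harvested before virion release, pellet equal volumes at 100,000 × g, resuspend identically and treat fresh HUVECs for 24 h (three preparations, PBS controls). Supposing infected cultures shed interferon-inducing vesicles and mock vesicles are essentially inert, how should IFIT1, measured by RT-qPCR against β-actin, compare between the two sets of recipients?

Let's follow a vesicle from the infected culture. It passes through the filter, spends an hour or so being pelleted and is resuspended. Some of its neighbours are lost or clump, but the membrane generally protects the cargo, and mock vesicles get the same handling. We would need nearly complete loss of activity to erase the contrast, which is unlikely with ordinary pelleting.

Now we take the recipient cell's view. It begins taking up vesicles within the first hours, senses their cargo and secretes interferon, which switches on IFIT1 in itself and its neighbours. Could that be over by 24 hours? Feedback may bring the transcript down from its peak, but we haven't removed the vesicles or the interferon, so stimulation continues. IFIT1 also starts very low, so even a declining response should stand out. Meanwhile, β-actin is unlikely to shift enough to hide a severalfold induction. A cell receiving mock vesicles experiences little more than the PBS control does.

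We should therefore expect IFIT1 relative to β-actin to be clearly higher in recipients of the KSHV-culture vesicles, with mock recipients close to PBS. Because we matched medium volumes, the difference measures activity released per volume of culture, combining vesicle number and potency.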